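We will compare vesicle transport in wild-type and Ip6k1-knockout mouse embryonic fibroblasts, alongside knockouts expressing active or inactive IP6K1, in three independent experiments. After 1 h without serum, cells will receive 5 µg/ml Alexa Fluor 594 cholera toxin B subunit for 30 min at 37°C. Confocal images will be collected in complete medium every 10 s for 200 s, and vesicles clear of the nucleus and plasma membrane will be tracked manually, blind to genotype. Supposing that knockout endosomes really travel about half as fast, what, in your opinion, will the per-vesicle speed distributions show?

Knockout speeds should form a broad, right-skewed distribution that overlaps wild type, with roughly half the median and fewer fast vesicles. If kinase activity is required, active IP6K1 should restore the wild-type distribution, while inactive IP6K1 should resemble the knockout.

Could the 10 s interval hide this difference? It averages runs with pauses and reversals, so it will understate peak speeds. However, erasing a twofold gap would require most wild-type movement to be missed. Endosomes typically shift by roughly a micrometre to a few micrometres in that time, which is resolvable and generally trackable away from the crowded perinuclear region. The shift towards slower knockout speeds should therefore be clear.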